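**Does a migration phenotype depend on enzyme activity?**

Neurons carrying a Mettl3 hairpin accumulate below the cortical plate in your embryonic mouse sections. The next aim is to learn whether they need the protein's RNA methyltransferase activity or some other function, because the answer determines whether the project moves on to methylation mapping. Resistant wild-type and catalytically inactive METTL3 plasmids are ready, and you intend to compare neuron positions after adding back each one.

**Risk.** Both plasmids could fail for a reason unrelated to catalysis or hairpin specificity. METTL3 needs METTL14 to methylate RNA efficiently, and an intact Mettl14 gene does not ensure enough protein to partner the added METTL3.

**Remedy.** Supply METTL14 as well, and validate that rescue before interpreting the mutant.

1. Prepare hairpin mixtures containing empty vector, wild-type METTL3, METTL14, or the two subunits. Include a non-targeting group, and use matching promoters.
2. Check whether METTL14 or the pair disturbs migration without the hairpin.
3. Adjust METTL3 to the minimum that fully rescues alongside METTL14.
4. Swap in inactive METTL3, retaining METTL14 and confirming similar soluble protein levels.
5. Score positions about four days later against both control and knockdown.

**Interpretation.** If the active pair rescues and the inactive pair does not, the result supports a catalytic requirement and justifies mapping. If both rescue, consider a noncatalytic role. If neither does, the question remains open.

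**Scope.** This precaution derives from sparse data on another RNA-modifying complex. Your METTL3-only group shows whether added partner is necessary.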